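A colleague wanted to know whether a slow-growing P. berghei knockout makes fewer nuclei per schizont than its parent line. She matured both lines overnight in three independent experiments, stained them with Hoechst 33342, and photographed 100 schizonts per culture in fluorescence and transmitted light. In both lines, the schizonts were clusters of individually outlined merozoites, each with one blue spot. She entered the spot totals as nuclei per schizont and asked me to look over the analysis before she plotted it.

Her count is appropriate, and she can go ahead with the plot.

The thing to check in this kind of analysis is whether the parasites stopped before segmentation. Plasmodium separates its chromosomes inside an intact nuclear envelope, and the last nuclear division takes place as merozoites form. In a schizont that stalls before then, two Hoechst spots can belong to one undivided nucleus. Calling both of them nuclei could hide a failed division, so such cells need a separate count of nuclear bodies on Giemsa smears.

Here, the transmitted-light images show individual merozoites in the knockout as well as the parent. Segmentation has happened, and each daughter has received one nucleus with one genome. One spot therefore stands for one nucleus, and a second stain would add little.

She should plot the distribution of nuclei per schizont for each line, calculate a mean for each culture, and compare the lines with the three experiments as the replicates. The axis label can stay as she wrote it.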